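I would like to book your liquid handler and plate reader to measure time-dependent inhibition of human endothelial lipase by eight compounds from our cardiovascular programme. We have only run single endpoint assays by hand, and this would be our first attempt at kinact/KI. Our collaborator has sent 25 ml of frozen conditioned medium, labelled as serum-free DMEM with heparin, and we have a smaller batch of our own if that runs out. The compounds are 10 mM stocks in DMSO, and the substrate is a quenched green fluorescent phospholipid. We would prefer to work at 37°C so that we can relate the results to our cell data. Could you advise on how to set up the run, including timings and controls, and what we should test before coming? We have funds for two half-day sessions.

I suggest using the first session to find concentration ranges and the second to measure kinact/KI. Before booking, please check how long your enzyme survives at 37°C, because EL can decay quickly enough to obscure inhibition.

Warm aliquots for 0, 5, 10, 20, 30 and 60 minutes, then measure initial rates. If you lose over about 30% in 30 minutes, shorten the preincubations or work at 25°C, repeating key compounds at 37°C. Also check linearity with enzyme amount and tolerance of 1% DMSO. Confirm the heparin concentration with your collaborator, since around 1 U/ml can speed EL's decay. The effect of other doses is uncertain, so test whether diluting into heparin-free medium buys you time. Thaw and aliquot the medium once and use that batch throughout, as yours may decay differently. At 10 µl per well, it should suffice.

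For session one, run eight fourfold dilutions from 30 µM in duplicate in black 384-well plates, with 0 and 30 minute preincubations. Buffer with 50 mM HEPES, pH 7.4, since DMEM turns alkaline in air, and keep the enzyme stock cold.

For session two, preincubate compounds whose potency shifted at six concentrations for 0, 5, 10, 15, 20 and 30 minutes. Dilute tenfold into substrate, signal permitting, and read for five minutes. Include DMSO controls at every time, mock medium, orlistat and compound-only wells. Match heparin throughout, or faster decay could pass for time-dependent inhibition.

Fit log activity relative to time-matched DMSO to obtain kobs, then fit kobs against concentration to a hyperbola. If it does not saturate, report the slope as kinact/KI.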